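Can a defective protein pass a functional test? A DNA mismatch repair mutant that fails in cells can work normally among purified proteins. Modestly increasing the salt impairs it while sparing the normal version, possibly because its contacts with partners are more fragile.

A disabled response can escape notice too. Blocking RNA splicing hinders cells from assembling stress granules, which are clusters of RNA and protein. Without stress, healthy cells make almost none, so the loss goes unseen. Neither defect registers until the test demands what has been lost.

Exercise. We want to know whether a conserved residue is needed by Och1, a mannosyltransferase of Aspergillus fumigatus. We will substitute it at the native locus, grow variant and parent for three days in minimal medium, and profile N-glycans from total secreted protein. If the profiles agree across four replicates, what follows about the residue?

Solution. Resemblance to normal is being assessed in one simplified setting, where a function may not be exercised and damage therefore costs nothing. The variant stands where the repair mutant did, with the medium as its buffer. The granules are the closer match, however, because the control itself shows nothing. Even a dead enzyme would pass, and an essential residue could be called dispensable.

Wild-type A. fumigatus makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, probably reflecting expression, so nothing follows yet. Compare parent, variant and full deletion in both media at 37 °C, using one broth batch and an uninoculated blank. Also express each version from the constitutive gpdA promoter in the deletion. With comparable protein levels, extra peaks from the normal version alone would show that the substitution disables the enzyme.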